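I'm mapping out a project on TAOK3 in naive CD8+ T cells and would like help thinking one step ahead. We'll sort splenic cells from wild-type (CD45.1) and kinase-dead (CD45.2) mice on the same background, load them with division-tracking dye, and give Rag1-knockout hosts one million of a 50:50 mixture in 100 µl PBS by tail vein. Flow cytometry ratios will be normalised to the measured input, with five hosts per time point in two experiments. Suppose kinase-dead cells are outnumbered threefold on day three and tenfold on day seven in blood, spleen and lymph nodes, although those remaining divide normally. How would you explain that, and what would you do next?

I'll turn the ratios into rates first. A threefold deficit in three days is a relative loss of roughly 0.37 per day, and the further 3.3-fold over four days is about 0.30 per day. That looks like a steady process, halving kinase-dead representation every two days. Most naive CD8 cells in a Rag1 knockout divide only once or so by day three and a few times by day seven. Slower proliferation would require a shortfall of over three divisions to give tenfold, which the dye would plainly show.

Could sorting, labelling or injection selectively damage the mutant cells? Input normalisation would miss cells that were alive but doomed. However, that should produce an early drop followed by a stable ratio, so it cannot readily explain the continuing decline.

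I also wonder about trafficking. Poor lymph node entry should leave cells enriched in blood or spleen, yet all three compartments agree. Sequestration would have to progressively hide about nine-tenths of the mutant cells elsewhere, which is less likely than death and easily checked in liver and lung.

My reading is that TAOK3 kinase activity is needed cell-intrinsically for naive CD8 survival in these hosts, while the survivors remain able to divide. Next I'd measure absolute counts, active caspase-3 and annexin V on days one to three, remembering that rapid clearance hides apoptosis in vivo. Since these cells live on IL-7 and tonic TCR signals, I'd culture both genotypes across an IL-7 titration, measuring survival, CD127, phospho-STAT5, Bcl-2 and Bim, and compare CD5 and responses to weak TCR stimulation. Restoring the ratio with Bcl-2 overexpression or Bim deletion would be the strongest test of apoptotic loss, and transfer into lymphoreplete CD45.1/CD45.2 hosts would show whether the requirement holds without lymphopenia.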